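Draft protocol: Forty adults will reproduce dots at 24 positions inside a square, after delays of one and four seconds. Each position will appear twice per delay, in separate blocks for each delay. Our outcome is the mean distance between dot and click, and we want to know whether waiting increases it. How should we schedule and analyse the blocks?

Comments: Single reproductions often feed a model with a preset structure, whose omissions contaminate its estimates. Neutron fits assuming one oil-water boundary can inflate interfacial area, probably by overlooking a surfactant layer. Likewise, four memory prototypes, wherever placed, can undercount graded attractors near edges and vertices, which take serial reproduction to map.

That distortion needs a fitted spatial model, and you have none. Your distances come straight from the clicks, however many attractors exist, so single reproductions are appropriate.

1. Give half the participants the short delay first, and half the long.
2. Shuffle positions within blocks.
3. Average each person's error at each delay.
4. Report the paired difference with its confidence interval.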